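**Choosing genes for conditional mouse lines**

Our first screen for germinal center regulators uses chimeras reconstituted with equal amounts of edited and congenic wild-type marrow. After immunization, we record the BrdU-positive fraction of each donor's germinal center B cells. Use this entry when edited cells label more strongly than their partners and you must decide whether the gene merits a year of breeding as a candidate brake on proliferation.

1. Make edited:reference and control:reference chimeras together, with matched reference marrow, ratio, dose and immunization, because stronger competitors can depress their partners' division.
2. Compare BrdU labeling in edited cells with that in control donor cells, because the proposed brake predicts an increase here.
3. Compare the reference cells between groups, because their decline could explain most of the gap even after control correction. How often this happens is unknown.
4. Base the breeding decision on step 2 and its confidence interval across mice, because the within-mouse gap establishes only a relative advantage.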